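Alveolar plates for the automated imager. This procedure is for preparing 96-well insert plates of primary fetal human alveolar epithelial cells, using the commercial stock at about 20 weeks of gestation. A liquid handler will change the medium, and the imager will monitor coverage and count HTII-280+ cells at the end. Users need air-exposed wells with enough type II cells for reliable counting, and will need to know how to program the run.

1. Trigger the airlift by date, and disable any trigger based on coverage. Wells close around day 3, but type II cells accumulate later and become more numerous under medium than in air. Draining at closure probably leaves fewer to count.
2. Coat with growth factor-reduced Matrigel and dispense 50,000–60,000 cells/cm², calculated from the membrane area so that small wells get the right density.
3. Load alveolar epithelial cell medium with CHIR99021, SB431542, Y-27632, Noggin, FGF-7, FGF-10 and Jagged-1 peptide for the entire run. Unsupplemented submerged cells become spindle-shaped within about five days.
4. Refill both compartments for 7–14 days, allowing type II cells to reach roughly a tenth of the total. Never program longer, because they decline after peaking near day 14.
5. Aspirate the upper compartment and feed basally for 7–14 more days. Following a day-14 lift, the population is retained, junctions look better developed and cellular surfactant lipid increases.
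6. Report positive cells per area and per total nuclei, to separate abundance from proportion. Save a day-14 lift and day-21 imaging as the default.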